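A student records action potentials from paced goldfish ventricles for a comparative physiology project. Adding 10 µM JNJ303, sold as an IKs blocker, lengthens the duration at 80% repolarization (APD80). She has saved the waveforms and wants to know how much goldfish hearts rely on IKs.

1. Does the longer APD80 demonstrate IKs?

No. In zebrafish, this dose prolongs APD80, probably off-target, although the IC50 on Kv7.1/KCNE1 exceeds 100 µM. Potency in goldfish needs its own voltage-clamp check.

2. What should she extract from her waveforms?

She should calculate APD80 − APD25 before and after treatment. Losing IKs should stretch this late interval.

3. Which experiment comes next?

She should block IKr with E4031, await a steady baseline, and add JNJ303 on top. With less repolarization reserve, true IKs block should cause greater prolongation. In zebrafish, JNJ303 shows neither sign detectably.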